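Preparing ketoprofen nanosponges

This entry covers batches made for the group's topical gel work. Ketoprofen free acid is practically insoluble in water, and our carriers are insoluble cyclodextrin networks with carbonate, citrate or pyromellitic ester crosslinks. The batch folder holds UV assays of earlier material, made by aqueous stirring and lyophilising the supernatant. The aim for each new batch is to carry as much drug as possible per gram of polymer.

1. Wet each polymer with absolute ethanol and reject any that dissolve or become sticky, since you must recover a powder.
2. Fully dissolve ketoprofen in ethanol at 10 mg/mL. Dissolved drug appears to limit uptake, and water supplies little.
3. Add 5 mg/mL carrier and allow 48 hours of stirring for uptake, protected from light.
4. Filter and dry the solid for three days at 25 °C. Keeping only supernatant loses loaded particles.
5. Assay against solids loaded in water and 50% ethanol. Roughly ten times the old loading is possible, but support across drugs is thin.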